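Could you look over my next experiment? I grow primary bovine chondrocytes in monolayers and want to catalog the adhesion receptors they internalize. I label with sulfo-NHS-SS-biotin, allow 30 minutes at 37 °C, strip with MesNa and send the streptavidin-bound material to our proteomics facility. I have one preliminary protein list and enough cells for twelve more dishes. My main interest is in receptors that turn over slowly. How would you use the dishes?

Your slow receptors will have nearly all their label outside when you strip. Whatever MesNa misses will bind the beads and look internalized, so appearing on your list proves little.

Use four dishes for a pilot: unlabeled, labeled but unstripped, stripped without warming, and stripped after warming. Fix, permeabilize, stain with fluorescent streptavidin and run flow cytometry. Remove autofluorescence and scale to the unstripped signal. The cold sample is r, and the warm sample minus the cold is f. Confirm r on a nonreducing blot beside serial dilutions of unstripped lysate.

Now calculate the background share, r(1 − f) / [f + r(1 − f)]. A 2% residual contributes about a tenth at 15% uptake, but two thirds for a receptor with 1% uptake. A very clean strip may let you omit the block.

For the preparation, work at 0–4 °C and use PBS containing calcium and magnesium.

1. After uptake, cool the dishes for 10 minutes.
2. Apply fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA for three 10–20 minute rounds, protected from light.
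3. Rinse, give 5 mg/mL iodoacetamide in PBS for 10 minutes in the dark, and rinse again.
4. Cover the remaining external biotin on the intact cells with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes.
5. Wash five times, or leftover blocker will seize your internalized receptors during extraction.
6. Extract for 20 minutes in RIPA without reductant, then spin for 10 minutes at 18,000 × g.
7. Dilute 1:4 in PBS with protease inhibitors and bind to streptavidin beads. After detergent and high-salt washes, release with 150 mM MesNa in PBS with 0.1% Triton X-100.
8. Treat never-warmed dishes identically, subtract their individual peptide areas, and distrust receptors barely above them.

Results vary among labs, and the block has had little independent testing. Adjust its dose until cold controls look unlabeled and warmed cells keep their intracellular fluorescence. Judge this by staining, because heating in SDS can uncover masked biotin.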